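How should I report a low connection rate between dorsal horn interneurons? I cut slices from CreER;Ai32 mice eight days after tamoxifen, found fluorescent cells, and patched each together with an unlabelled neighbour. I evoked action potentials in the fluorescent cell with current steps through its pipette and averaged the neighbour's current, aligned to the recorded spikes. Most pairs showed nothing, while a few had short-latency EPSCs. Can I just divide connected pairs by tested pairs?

Yes, that is the appropriate estimate. Recording so soon after tamoxifen causes trouble when the experiment depends on light to fire the presynaptic neuron. Ai32 photocurrents can remain subthreshold at one week and may need about three weeks to become useful, so a silent target might only reflect a failed stimulus.

You fired each cell through the pipette and recorded its action potentials. Ai32 served as a label, and the amount of opsin did not determine whether a spike occurred. Your negative pairs therefore count, and you have no need to repeat them after a longer wait.

Apply the same recording quality criteria to every pair, and call a connection when the spike-triggered average shows a short-latency response clearly above baseline noise. Divide connected pairs by all accepted pairs and give a binomial confidence interval, allowing for clustering if many pairs came from the same mouse. Report the distances between cells and the number of animals. As usual, describe the result as local connectivity in slices, since cutting severs some axons.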